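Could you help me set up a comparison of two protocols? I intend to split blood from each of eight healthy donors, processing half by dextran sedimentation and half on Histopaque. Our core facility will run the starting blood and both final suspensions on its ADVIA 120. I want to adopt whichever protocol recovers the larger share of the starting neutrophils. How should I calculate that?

Calculate recovered neutrophils from the analyser's total leukocyte count and a microscope differential of each suspension. Both of your protocols dim the neutrophil peroxidase signal, causing the ADVIA 120 to list some of these cells under monocytes. Its neutrophil count would make recovered cells look lost, and you cannot assume an equal error in the two arms.

Run the fresh blood first. Its automated neutrophil concentration is sound, and multiplying it by the volume assigned to each arm gives your starting number.

After isolation, measure each suspension's volume and total leukocyte concentration, which the mislabelling does not alter. Prepare a cytospin from each, stain it by Pappenheim's method and score several hundred cells. Scoring by shape avoids peroxidase altogether, though its record here is one of practical use rather than quantified comparison with the instrument.

Recovery equals total concentration times suspension volume times the slide's neutrophil fraction, divided by the starting neutrophil number. Compare the two recoveries within each donor, and choose your protocol on those differences.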